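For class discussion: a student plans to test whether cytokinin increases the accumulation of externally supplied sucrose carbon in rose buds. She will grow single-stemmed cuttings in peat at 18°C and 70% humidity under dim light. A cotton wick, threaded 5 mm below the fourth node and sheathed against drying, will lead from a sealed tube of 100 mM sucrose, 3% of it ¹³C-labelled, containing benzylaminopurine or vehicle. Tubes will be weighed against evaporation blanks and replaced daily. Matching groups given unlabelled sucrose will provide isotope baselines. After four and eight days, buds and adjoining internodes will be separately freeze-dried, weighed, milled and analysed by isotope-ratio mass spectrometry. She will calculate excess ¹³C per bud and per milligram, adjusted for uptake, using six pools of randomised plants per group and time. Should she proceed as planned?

Labelled sucrose leaving the tube has several possible destinations before any reaches a bud. Apparent uptake could include evaporation, but the sealed tube, sheathed wick and weighed blanks address that. Some solution stays in the cotton, although this should be similar between treatments. Microbes could consume sugar, but daily replacement limits their opportunity. Cytokinin might also increase transpiration and draw in more solution, which the uptake adjustment takes into account.

Inside the stem, the carbon may travel past the node, remain near the wound or enter the bud. Both groups receive the same wound, and analysing internodes separately prevents label stored beside the wick from being credited to the bud. Sucrose may be split or converted into starch, amino acids and cell walls, but freeze-drying and combusting whole milled tissue captures all these forms. Some carbon will be respired or exported. That loss would undermine a claim about total import, whereas the student is asking about accumulation, which is precisely what remains. Refixation of respired label should be minor under dim light.

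The signal should also be ample. Assuming uniformly labelled sucrose, a bud deriving just one percent of its carbon from the feed would gain roughly 0.03 atom percent carbon-13, well above ordinary instrument noise. Matching unlabelled groups account for natural abundance and any shift caused by cytokinin, while pooling helps supply enough tissue from tiny buds. Cytokinin may make buds grow, raising their total label while unlabelled carbon dilutes its concentration. Reporting excess both per bud and per milligram makes that distinction visible, and two harvests show whether the effect persists.

She should proceed as planned, since none of these risks is likely to distort the comparison she intends to make. Confidence is fairly high that the design will show whether cytokinin appreciably increases the net accumulation of supplied carbon in buds under these conditions, whether that increase comes about through faster growth or through greater retention per unit of tissue.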